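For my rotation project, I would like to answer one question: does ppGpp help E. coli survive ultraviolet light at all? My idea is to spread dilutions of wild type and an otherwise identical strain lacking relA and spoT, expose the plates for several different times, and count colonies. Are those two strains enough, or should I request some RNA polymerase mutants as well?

Those two are enough. Polymerase alleles matter when you assign protection to a binding site. There, the customary Site 1 mutant understates the effect, so you would use β′ K615A I619A D622A Q623A with intact ω and confirm lost binding before trusting any mild result. Your deletion removes ppGpp itself, and you are making no claim about where it acts.

Grow independent cultures to the same phase, choose exposures that leave countable colonies, and divide each titer by that strain's unexposed titer. Lower survival in the deletion means ppGpp helps. Run the comparison as you proposed.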